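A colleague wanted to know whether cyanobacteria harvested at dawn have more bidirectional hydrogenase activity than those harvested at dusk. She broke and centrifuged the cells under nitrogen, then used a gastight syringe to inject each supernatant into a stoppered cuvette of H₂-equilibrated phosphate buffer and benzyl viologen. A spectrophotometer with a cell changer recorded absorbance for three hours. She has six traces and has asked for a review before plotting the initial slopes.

These slopes may understate both activities. Even in a well-sealed cuvette, raw supernatant can stall within roughly half an hour. Desalting followed by reduced glutathione can about double the peak rate and sustain the reaction for hours, probably by removing inhibitors and favoring reactivation.

She should repeat the measurement, keeping everything anoxic:

1. Equilibrate a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. Load 0.5 mL of supernatant and elute in about 2.5 mL.
2. Measure protein, then dilute to 0.5 mg/mL, adding fresh reduced glutathione to 2.5 mM.
3. Inject one volume into ten volumes of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen.
4. Follow 545 nm for about 200 minutes. Because lags distort initial slopes, report the first 30 minutes, the steepest 30 minutes, and minutes 120–150.

The evidence comes from microplates and one species, so she should run untreated, desalted, and fully treated portions of one extract in neighboring cuvettes, alongside thiol-only and hydrogenase-free blanks.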